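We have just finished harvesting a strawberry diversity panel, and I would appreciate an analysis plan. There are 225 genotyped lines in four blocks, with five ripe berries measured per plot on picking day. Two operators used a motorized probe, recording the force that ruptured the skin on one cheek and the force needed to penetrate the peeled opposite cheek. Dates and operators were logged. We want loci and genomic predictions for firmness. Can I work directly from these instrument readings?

Yes, use them as your primary phenotypes. Instrument readings are a concern in strawberry genetics when they come from gently compressing an intact berry. That gives one value that may blend skin with flesh, size and turgor, and separate hand scores can then reveal considerably more genetic signal. Your probe broke the skin and entered peeled flesh in separate tests, so you already have a measurement for each tissue. Destructive penetrometers have detected firmness loci, and you have no need to repeat the harvest with a scoring panel.

1. Plot both forces by date and operator. Check extreme values against your records and remove failed punctures.

2. Analyse skin and flesh individually with force = line + picking date + operator + block + error. Make line fixed and date and block random. With only two operators, treat operator as fixed.

3. Examine the residuals and assess the random terms by likelihood ratio tests. Block may add little once date is included. Extract adjusted line means and weight them by replication.

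4. Refit on plot values with line random to estimate broad-sense heritability, H² = Vg/(Vg + Ve/r). Here Vg is the variance among lines, Ve is the residual variance among plots and r is four.

5. Filter markers for call rate and allele frequency, then scan each trait with a model accounting for relatedness and population structure. Correct for multiple testing, and check linkage disequilibrium before counting neighbouring hits as distinct loci.

6. Where a marker affects both traits, compare the directions of its effects, since an allele for firmer flesh need not strengthen skin.

7. Evaluate genomic prediction by withholding a random fifth of the lines, predicting them from the remainder and correlating predictions with their adjusted means. Repeat this about 100 times.

If the scans point to many small effects, use genomic predictions to choose among lines. With one harvest season in hand, confirm the leading associations in another year before building assays around them.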